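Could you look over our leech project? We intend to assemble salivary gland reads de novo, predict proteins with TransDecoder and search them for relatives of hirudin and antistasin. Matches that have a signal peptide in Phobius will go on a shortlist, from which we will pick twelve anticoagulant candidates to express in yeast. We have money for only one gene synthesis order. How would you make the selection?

I would look through the rejects before ordering. Phobius gives some TransDecoder proteins an N-terminal transmembrane helix in place of the expected signal peptide, and your shortlist would omit them without warning. This happens among toxin-like proteins from ribbon worms, and your leech sequences could be affected too.

1. After the first run, save every match that has an early helix but lacks a signal peptide.

2. Make the methionine nearest that helix the first residue, removing all that precedes it. Log the old and new positions.

3. Submit the shortened proteins to Phobius. Those that acquire a signal peptide become provisional secreted candidates.

4. Align a sample of these, including any you might order, with curated hirudins, antistasins or other appropriate homologs. You are looking for secreted relatives that begin close to your new start. A changed call alone could still conceal a true membrane anchor, which would waste a construct.

If the alignments show that pattern, pool the recovered candidates with the original positives and pick your twelve from the combined list.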